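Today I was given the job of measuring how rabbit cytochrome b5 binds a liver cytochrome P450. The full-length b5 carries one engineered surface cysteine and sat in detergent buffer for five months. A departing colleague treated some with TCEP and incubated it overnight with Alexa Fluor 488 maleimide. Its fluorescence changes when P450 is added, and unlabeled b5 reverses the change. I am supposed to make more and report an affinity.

Signals like this can arise from dye on the cysteine or on lysines. Stored b5 can form disulfide dimers that withstand TCEP, leaving amines to react overnight, so competition proves nothing about the site. I will try 10 mM DTT for 30 minutes at room temperature and require essentially all monomer on a nonreducing gel. After thorough desalting, I will immediately add fivefold excess dye for two hours at room temperature, near pH 7.4. Before reporting an affinity, I need tryptic peptide mapping by tandem mass spectrometry showing dye only on cysteine.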